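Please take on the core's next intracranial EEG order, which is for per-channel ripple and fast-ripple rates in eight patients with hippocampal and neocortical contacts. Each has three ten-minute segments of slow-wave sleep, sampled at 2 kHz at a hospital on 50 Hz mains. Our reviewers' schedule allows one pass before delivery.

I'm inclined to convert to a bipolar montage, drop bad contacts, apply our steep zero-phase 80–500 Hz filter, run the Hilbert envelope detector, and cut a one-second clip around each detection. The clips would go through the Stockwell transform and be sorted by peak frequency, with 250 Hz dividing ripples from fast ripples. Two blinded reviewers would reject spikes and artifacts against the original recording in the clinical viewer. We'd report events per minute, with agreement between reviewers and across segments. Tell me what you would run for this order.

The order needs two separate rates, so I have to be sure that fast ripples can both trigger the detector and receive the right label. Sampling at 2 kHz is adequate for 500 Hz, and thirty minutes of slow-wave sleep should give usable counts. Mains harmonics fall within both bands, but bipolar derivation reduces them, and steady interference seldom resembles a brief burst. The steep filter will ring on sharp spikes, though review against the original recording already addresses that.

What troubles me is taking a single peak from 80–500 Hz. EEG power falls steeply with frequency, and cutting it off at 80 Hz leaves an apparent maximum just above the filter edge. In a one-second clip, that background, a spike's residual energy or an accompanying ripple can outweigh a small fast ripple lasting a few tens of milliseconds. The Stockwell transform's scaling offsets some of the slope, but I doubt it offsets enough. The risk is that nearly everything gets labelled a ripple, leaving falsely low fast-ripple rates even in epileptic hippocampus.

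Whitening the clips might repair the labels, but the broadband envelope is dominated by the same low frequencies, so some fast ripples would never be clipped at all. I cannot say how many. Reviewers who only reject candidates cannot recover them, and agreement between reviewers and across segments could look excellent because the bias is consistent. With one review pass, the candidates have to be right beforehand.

Detecting in two bands should recover those candidates. Before trusting the labels, though, I should ask whether something outside a band can trigger its detector. A brief burst has a broad spectrum, so a strong one centred at 70 Hz has energy above 80 Hz that even a steep filter passes. It would look like a slow ripple after filtering, and reviewers rejecting spikes would see a real oscillation and keep it. I cannot tell how common this is here, but it could inflate ripple rates, and the filtered clips would conceal it.

I will detect separately at 80–250 and 250–500 Hz, using those signals only for timing. At each envelope maximum, I will read the Stockwell spectrum of the unfiltered bipolar clip, searching for distinct peaks from 60 Hz, above the mains line, to 500 Hz. Peaks below 80 Hz will be reported separately as gamma, and events with both ripple and fast-ripple peaks will count in both columns. Contact exclusion, blinded review and agreement reporting will proceed as proposed.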